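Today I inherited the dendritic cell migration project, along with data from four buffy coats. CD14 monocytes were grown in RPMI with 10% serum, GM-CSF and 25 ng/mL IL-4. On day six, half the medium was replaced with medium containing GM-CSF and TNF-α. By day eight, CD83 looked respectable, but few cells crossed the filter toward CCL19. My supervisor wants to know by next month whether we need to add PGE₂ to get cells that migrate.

The half-medium change catches my eye, because it could leave around 12 ng/mL IL-4 in the well. As little as 1 ng/mL restrains TNF-α-driven CCR7 expression. Suppression can begin within eight hours, so the IL-4 needs to be gone before maturation starts. The CD83 doesn't reassure me, since IL-4 favors CD83-positive cells that lack CCR7 and CD25.

Here is what I'll do before ordering anything.

1. On day six, I'll gather all the immature cells, taking care to keep those in suspension, and spin away the old medium.
2. I'll wash them three times in 50 mL of RPMI without cytokines. This matters most.
3. I'll reseed in fresh RPMI plus 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Donors vary, so each will also supply a portion with 25 ng/mL IL-4 added back and an immature control.
4. At 48 hours, I'll harvest, check viability, and confirm identity with CD1a and DC-SIGN. Both viability and identity should hold up.
5. I'll stain CCR7, CD25 and CD83 together. With IL-4 gone, something like half the cells may carry both CCR7 and CD25.
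6. I'll allow five hours for migration through 8 µm pores toward 500 ng/mL CCL19, in RPMI with 1% human albumin. Every condition gets its own chemokine-free well to subtract, because IL-4 can increase background movement.
7. If we want IL-12p70 too, I'll first restimulate with soluble CD40L for 24 hours, as TNF-α alone usually gives nothing detectable.

I should tell my supervisor that the basis for this is one lab's work in serum-containing cultures, which makes our paired samples the real check. I can't say whether withdrawal matches PGE₂, helps alongside it, or matters in vivo. Nor would I expect much CCR7 gain with LPS or CD40L. If properly washed cells still migrate poorly, PGE₂ becomes a sensible next experiment.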